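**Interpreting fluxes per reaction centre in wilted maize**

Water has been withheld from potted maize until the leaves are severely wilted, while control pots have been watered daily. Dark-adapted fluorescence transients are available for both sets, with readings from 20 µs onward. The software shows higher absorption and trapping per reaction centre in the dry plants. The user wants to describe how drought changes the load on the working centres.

Reporting a heavier load straight away could mistake lost connectivity for increased flux. Excitation sharing among photosystem II units depresses standard JIP-test estimates. Severe wilting can reduce that sharing, leaving the controls more strongly underestimated.

1. Read fluorescence at 50, 100 and 300 µs (F50, F100, F300), 2 ms (FJ) and the peak (Fm). Set the software's origin to F50.
2. Find VJ = (FJ − F50)/(Fm − F50) and W = (F100 − F50)/(FJ − F50).
3. Find the unconnected expectation, WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).
4. Obtain the curvature, C = (WE − W)/[VJ × W × (1 − WE)]. Recheck the earliest readings wherever C is negative or extreme.
5. Scale every flux per centre by 1 + C from the same transient.
6. Test and present the drought effect both before and after scaling.

Similar C in both sets means the adjustment matters little. If the effect vanishes or flips, say that it depends on how connectivity is modelled. This interpretation of curvature is contested and little tested across species, so compare both answers with pigment and gas-exchange measurements.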